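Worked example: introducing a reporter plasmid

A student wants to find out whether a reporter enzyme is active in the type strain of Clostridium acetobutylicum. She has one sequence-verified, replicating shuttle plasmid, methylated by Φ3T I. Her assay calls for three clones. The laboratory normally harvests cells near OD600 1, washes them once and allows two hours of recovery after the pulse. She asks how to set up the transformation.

The choice of preparation depends on how many transformants the experiment requires. Cells harvested near OD600 1 may yield only a few thousand per microgram. That becomes a problem for libraries, which need many independent clones, and for non-replicating vectors, which depend on rare integration. For such work, one harvests at OD600 0.2–0.25, grows about five times more culture and washes twice. Results with that approach vary among laboratories, so its benefit needs checking locally with a control plasmid.

This student needs three clones of a plasmid that replicates. Even at a thousand transformants per microgram, 10 µg would supply about ten thousand. She should follow the usual procedure.

1. Grow about 60 mL of culture anaerobically in 2×YTG at 37°C to an OD600 near 1.
2. Centrifuge at 5,000 × g for 10 minutes at 4°C.
3. Wash once in ice-cold anaerobic buffer containing 270 mM sucrose, 5 mM Na₂HPO₄ and 5 mM NaH₂PO₄ at pH 7.4. Resuspend in about 2 mL.
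4. Place 590 µL of cells and 10 µg of methylated plasmid in a cold 4 mm cuvette, and leave it on ice for two minutes.
5. Deliver one pulse at 2.0 kV, 25 µF and infinite resistance.
6. Dilute into 10 mL of warm 2×YTG and allow the customary two hours at 37°C.
7. Collect the cells, resuspend them in 0.5 mL and spread undiluted and tenfold-diluted samples on selective clostridial growth medium. Incubate anaerobically.
8. Restreak several colonies, confirm that they carry the plasmid and keep three.

For her records, efficiency is the colony count divided by the product of the micrograms used and the fraction plated. A value in the low thousands is ordinary for this procedure and ample for her purpose, and she can go straight on to the assay.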